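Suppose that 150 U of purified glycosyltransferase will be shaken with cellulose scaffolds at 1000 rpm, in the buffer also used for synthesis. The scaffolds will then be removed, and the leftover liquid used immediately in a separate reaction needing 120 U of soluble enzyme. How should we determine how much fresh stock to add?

Buffer incompatibility, the usual worry with reused enzyme, does not arise because both steps use the same buffer.

A subtler feature is that activity will disappear by possibly more than one route. Attributing a combined total to one contributor overstates it, much as a count of soil plant pathogens can overstate the threat to grass by including a probable moss parasite. Shaken scaffolds can inactivate dissolved enzyme despite a stable carrier-free control, doubling apparent yield and halving apparent effectiveness, which is why those quantities require a protein balance.

That error, however, requires someone to interpret lost activity as bound enzyme. This job concerns only the activity remaining, and a unit destroyed needs replacing just as a unit bound does.

Use the ordinary activity assay on the recovered liquid, multiply units per millilitre by its volume, and subtract from 120 U. If 85 U remains, add 35 U of stock.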